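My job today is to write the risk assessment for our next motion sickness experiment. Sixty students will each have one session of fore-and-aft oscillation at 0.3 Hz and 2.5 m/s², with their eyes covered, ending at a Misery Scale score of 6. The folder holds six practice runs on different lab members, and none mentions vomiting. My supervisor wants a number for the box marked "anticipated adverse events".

Writing "none" would mistake a few uneventful runs for a safety margin. Zero cases among n people allows a risk of roughly 3/n, so six people exclude very little. If those records ended with the motion, they could also have missed the events altogether.

Nor can I count on the gap between 6 and 10. The numbers only rank symptoms, and someone who has been creeping upwards for ages can vomit seconds after first feeling nauseated. At this acceleration, almost all our students should reach 6 within an hour.

For one session apiece, I will use 6–25%. Multiplying by 60 gives about 4 to 15 students retching or vomiting, and I will base consent and supplies on 15. I will label this a rough allowance with little evidence behind it.

If my supervisor cannot accept that, we must halt as soon as anyone scores 5 or more, or 4 if we can sacrifice more data, with no guarantee either way. I will ask for immediate symptom reports and a fresh pilot that includes recovery, then lower the cutoff if necessary.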